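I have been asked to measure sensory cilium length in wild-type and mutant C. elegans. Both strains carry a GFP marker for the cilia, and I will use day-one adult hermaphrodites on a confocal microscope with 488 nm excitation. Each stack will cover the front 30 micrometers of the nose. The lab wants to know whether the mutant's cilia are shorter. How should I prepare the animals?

The usual approach is to paralyze the worms and image them alive, and its flaw is that the intestine glows by itself. Gut granules show up under 488 and 561 nm excitation, where they can hide a reporter or be mistaken for it. In day-one adult C. elegans hermaphrodites, a brief fixation in 95°C water removes most of that visible glow. For an intestinal reporter, I would compare live and heated worms at identical settings, then use heat if the background dropped and the reporter survived.

My field, though, is the front 30 micrometers of the nose. The intestine starts behind the pharynx, well outside these stacks, so there are no gut granules over the cilia. Heating would remove nothing that affects my measurement, and it dims or disorganizes some reporters. Live imaging suits this job, and I will do it as follows.

1. I will grow both strains under the same conditions and pick day-one adults, so that age and culture do not differ between them.
2. I will immobilize them in 3 mM levamisole, mount them on grooved 10% agar pads and seal the coverslips with beeswax.
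3. I will set laser power and gain so that the cilia are clear and unsaturated, and hold those settings for both strains.
4. I will take stacks deep enough to contain each cilium from base to tip, with the same spacing between slices throughout.
5. I will hide the strain names and trace the cilia in three dimensions, because a flat projection shortens any that are tilted.
6. I will average the lengths within each worm and compare the strains with the worm as the unit.

I am booking the confocal for live worms and going straight to the measurements.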